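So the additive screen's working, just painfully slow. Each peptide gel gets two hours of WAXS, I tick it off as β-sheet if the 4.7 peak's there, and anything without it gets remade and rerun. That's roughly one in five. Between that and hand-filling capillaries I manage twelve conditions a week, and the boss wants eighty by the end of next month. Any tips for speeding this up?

I'd move the yes-or-no decision to ATR infrared and keep WAXS for the interesting samples. Infrared takes about five minutes on 10 to 20 µL of gel, with no capillaries, so eighty conditions is a few days' measuring even on a borrowed instrument. Look for the β-sheet band at 1615 to 1635 cm⁻¹, using 64 to 128 scans and subtracting a blank containing the same additive. Use D₂O if you can, since water absorbs there. Check it first against about ten conditions you've already run, including negatives, because D₂O can shift assembly a little.

Also stop automatically remaking the negatives. Some additives may really prevent β-sheet formation, and retesting only those samples biases you toward positives. Others will give too weak a signal, or the beam will have hit a bubble. β-sheets can also pack in a way that gives no 4.7 Å peak, which rerunning won't fix, so look in your old negatives for a new peak near 6 Å, possibly from sheet stacking. Check the transmission and run infrared on a matching gel of the same age. A strong, narrow band near 1620 cm⁻¹ counts as β-sheet even without the WAXS peak. Remake only if the measurement was faulty or that batch's control failed.

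Prepare about twenty conditions at a time in small tubes, with an additive-free control and a fixed ageing time. Duplicates are then cheap. Additives that absorb near the amide band, such as urea, should still go to WAXS, with a missing peak logged as unresolved.

You can probably shorten the WAXS too. If your old runs were saved as frames, sum the first 10, 20 and 30 minutes and see when a weak positive becomes clear. Use that exposure, extending only the doubtful ones. A multiposition gel holder with thin mica windows lets you load by spatula and run overnight. If you must use capillaries, load with a long blunt needle and spin them down gently.

Without infrared, try a plate reader with about 20 µM thioflavin T, exciting at 440 nm and reading at 485 nm. Additives can distort the fluorescence, so include blanks and confirm hits by WAXS, sending any that lack the peak out for infrared.

I'd spend one week validating, three screening, and the remaining time confirming the best ten or so and a few negatives.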